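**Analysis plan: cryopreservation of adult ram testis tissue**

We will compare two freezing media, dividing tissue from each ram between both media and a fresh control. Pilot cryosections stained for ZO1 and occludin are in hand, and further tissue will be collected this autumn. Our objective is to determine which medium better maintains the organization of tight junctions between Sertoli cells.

The customary endpoint would be the percentage of tubule cross-sections with basal ZO1 and occludin overlap. We will use it only to describe position. A section meets the junctional mesh edge-on, so a medium that fragments the mesh could score as well as one that protects it.

The primary endpoint will instead be continuity in surface views. We will isolate tubules, fix them, stain for ZO1 and WT1, and mount them whole. Confocal stacks will span only the nearer junctional layer, so that the opposite wall cannot conceal gaps in maximum-intensity projections.

A blinded reader will divide the number of Sertoli cells with complete outlines by the number examined, pooling several regions to cover stage variation. Media will be compared within each ram.

This score is unvalidated, and its sensitivity to subtle damage is unknown. Because the preparation is adapted from mice, fresh ram controls must show a connected mesh before scoring begins. We will record germ cell loss as a possible confounder and draw no conclusions about sealing.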